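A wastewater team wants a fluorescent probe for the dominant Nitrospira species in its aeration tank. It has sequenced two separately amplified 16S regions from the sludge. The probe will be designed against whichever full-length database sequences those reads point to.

The probe depends on the candidate list, which depends on counts. Regional counts reflect abundance multiplied by PCR yield, but a joint fit assumes equal yields across regions. Surplus reads, like sequencing errors, can therefore recruit extra references, making one region alone sharper.

Consequently, reconstruct the community from each region and from both. Spread each of the species' group frequencies evenly over the group's references, normalize within the species to p, and compare exp(−Σ p ln p). Treat the lowest-scoring list as provisional, checking it against both regions' reads before designing the probe.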